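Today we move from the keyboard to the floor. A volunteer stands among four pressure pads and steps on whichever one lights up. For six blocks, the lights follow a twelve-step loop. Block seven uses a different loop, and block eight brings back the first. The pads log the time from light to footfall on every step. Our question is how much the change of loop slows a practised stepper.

You might subtract blocks six and eight from block seven. But people start adjusting to a new loop within two or three laps, so much of block seven reflects someone who has already adapted. They need about as long to readjust in block eight, which can raise your baseline. Both effects shrink the difference.

So plot the three blocks lap by lap, using each person's median time for correct steps. Choose an early window beforehand, say two laps, skipping the first two steps if prediction depends on the previous two. The initial cost is the median in that window of block seven minus the median of the final training laps. If rest or warm-up affects block openings, use block six's matching early window as the baseline.

For adaptation, take early minus late in block seven, with equal windows, and subtract the same difference in block six. Score block eight separately as recovery.

These windows are borrowed from limited eye-movement evidence, so inspect your curve. Report the whole-block cost too, and prefer it if block seven is flat.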